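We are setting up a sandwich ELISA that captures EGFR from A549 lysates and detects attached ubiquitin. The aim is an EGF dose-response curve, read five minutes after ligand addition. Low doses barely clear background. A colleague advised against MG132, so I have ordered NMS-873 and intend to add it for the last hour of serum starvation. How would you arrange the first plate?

Your signal arises when activated receptors are rapidly tagged from the cell's free ubiquitin pool. An hour of p97 inhibition may drain that pool into existing conjugates, much as MG132 is thought to. Switching drugs could therefore still flatten your curve.

Give the first wells to an inhibitor-free time course at 2, 5, 10 and 20 minutes. Denature the lysates, then dilute them to suit your capture antibody.

At the peak, compare vehicle, your planned pretreatment and NMS-873 added with EGF, each with matching no-EGF wells. Measure captured EGFR in parallel wells, divide ubiquitin signal by it, and scale everything to no-EGF vehicle. Co-addition has not been validated, so run the curve drug-free unless it does better than vehicle.

If pretreatment lowers the response, blot for free ubiquitin and another EGF-induced conjugate, such as ubiquitylated Eps15. A drop in both favors depletion.

The evidence comes from UV-responsive proteins, and reports from different labs conflict, so let this plate decide whether it applies to EGFR.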